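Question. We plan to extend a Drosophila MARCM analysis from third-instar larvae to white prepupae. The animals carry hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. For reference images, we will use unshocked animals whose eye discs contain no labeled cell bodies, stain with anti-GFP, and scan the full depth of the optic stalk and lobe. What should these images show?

Model answer. One might fear spontaneous clones from leaky hs-FLP, but labeled retinal clones would have green cell bodies in the discs, and these have none.

The reference is nevertheless a repressed sample, with driver and reporter both present. Activity that is held down is often not abolished, and sensitive detection magnifies what is left. Bacteria illustrate this when an overproduced, nearly dead enzyme still makes the trace of biotin that they need to grow. Here, antibody staining could reveal expression that Gal80 fails to prevent, and we might mistake it for a stray retinal axon or a bad stock.

In third-instar larvae, one structure is known to escape, by an unknown route: Bolwig's nerve, the larval optic nerve, is GFP-positive despite Tub-Gal80. White prepupae are only slightly older, so they will probably also show one bundle through the stalk into the brain, with no labeled retinal growth cones. Use the unshocked images to settle this, tracing any bundle to the larval optic neuropil. If it is present, identify and exclude it in every experimental stack.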